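Skimming a knockout comparison, I would take "no difference from control" to mean that the protein is irrelevant. But control clones can emerge from gene-editing selection with much of that protein already missing, for unexplained reasons. The comparison may then be between little and none, possibly concealing its normal role.

My reading on proton channels has a similar twist. Chemicals added to mop up zinc make the channels easier to open in cultured cells, and the activator albumin then has no further effect, probably because they are already primed. Each control partly imitates its treatment.

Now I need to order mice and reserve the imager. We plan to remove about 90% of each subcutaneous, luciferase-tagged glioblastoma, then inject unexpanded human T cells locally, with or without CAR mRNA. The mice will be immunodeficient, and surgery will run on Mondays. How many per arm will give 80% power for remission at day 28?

Any calculation needs a control rate, and I can't assume zero for a control that contains most of the therapy. My mock cells may deplete the tumour as selection depletes the protein, leaving the CAR as redundant as albumin. I would order too few mice and get a false negative.

Unexpanded mock cells can in fact clear about 80–100% of these tumours, though the evidence is scanty. Even 95% versus 85% would require around 140 mice per arm. I can't leave out the T cells as one would a bath additive, so I'll make burden during days 2–8 primary and book alternate-day imaging from surgery.

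Each arm then needs about 16(σ/Δ)² + 1 mice, where σ is the standard deviation of the change in log signal and Δ is the difference sought. Before ordering, I'll pilot each donor for σ and timing, and consider five-day expanded cells.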